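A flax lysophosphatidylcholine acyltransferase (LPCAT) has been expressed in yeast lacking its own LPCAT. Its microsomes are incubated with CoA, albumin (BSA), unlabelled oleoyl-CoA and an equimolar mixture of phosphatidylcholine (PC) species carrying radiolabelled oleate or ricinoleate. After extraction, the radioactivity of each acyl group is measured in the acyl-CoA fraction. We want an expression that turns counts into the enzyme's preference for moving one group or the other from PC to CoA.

Most people would divide ricinoleoyl-CoA counts by oleoyl-CoA counts. To see what that measures, follow the label.

LPCAT transfers an amount T to CoA. A fraction s survives, and yeast thioesterases hydrolyse the rest. Ignoring background:

acyl-CoA = sT

free acid = (1 − s)T

The acyl-CoA ratio is thus the true preference multiplied by the ratio of survival fractions, and those fractions differ greatly. Even without BSA, ricinoleoyl-CoA is hydrolysed about five times faster than oleoyl-CoA. BSA then protects oleoyl-CoA but barely protects ricinoleoyl-CoA, and unlabelled oleoyl-CoA does not rescue it. For ricinoleate, s approaches zero, so a severalfold preference can look like rejection.

Adding the two equations eliminates s. After correcting for background, each acyl group gives:

transfer = (acyl-CoA dpm + free acid dpm − control dpm) / specific radioactivity

The procedure supplies each term.

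1. Check survival by incubating each acyl-CoA with empty-vector microsomes at the working BSA concentration.
2. Deliver 9 nmol labelled PC to freeze-dried microsomes (about 40 µg protein). Add 200 nmol CoA, 1 mg BSA and 10 nmol unlabelled oleoyl-CoA in 100 µl phosphate buffer, pH 7.2. Incubate for an hour at 30 °C.
3. Extract with acetic acid and chloroform/methanol. Keep both phases and the denatured BSA, which carries most of the acyl-CoA.
4. Separate the chloroform phase by thin-layer chromatography and count each free acid.
5. Wash the aqueous phase and protein three times with chloroform. Saponify, acidify, extract, separate and count their fatty acids.
6. Subtract the same two pools from an empty-vector reaction, apply the formula and compare the totals.

The derivation assumes that the extra free acid passed through acyl-CoA, but phospholipases also release it. Since the intermediate is inferred, test the assumption with the CoA scavenger dithionitrobenzoic acid (DTNB), in excess over free thiols. Both products should fall to traces. Simply omitting CoA is inadequate, because thioesterases regenerate it from the added oleoyl-CoA.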